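Cross-linking is supposed to hold a protein in shape long enough for someone to measure it. But formaldehyde, at the strength routinely used on cells, can stick purified proteins into oversized lumps while leaving chemical links that look quite credible. Whenever we immobilise something soft, we risk recording what the treatment made of it.

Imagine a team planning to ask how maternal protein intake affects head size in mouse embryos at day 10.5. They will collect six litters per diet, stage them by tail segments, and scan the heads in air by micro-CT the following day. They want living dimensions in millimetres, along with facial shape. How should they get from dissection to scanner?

These heads must also be immobilised before measurement, and may change along the way. Tightly grouped sizes would be as poor a guarantee as the proteins' credible links. But whereas proteins clump, embryos contract, so even well-nourished ones could be reported as small. Nor is the protein chemist's option of a weaker dose necessarily best.

Bouin's fixative can shrink these heads by 26–27% in linear size, outstripping the traditional 10–20% allowance and requiring division by roughly 0.735. Formaldehyde–glutaraldehyde mixtures lose just 2–8%, yet the weaker, 1% glutaraldehyde version can distort badly in air.

A sensible start is overnight 4% formaldehyde with 5% glutaraldehyde, then an hour in iodinated contrast. Findings differ between laboratories, so photograph submerged embryos from both diets when fresh, fixed and scanned. Compare their shapes, and divide final sizes by the fraction actually retained.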